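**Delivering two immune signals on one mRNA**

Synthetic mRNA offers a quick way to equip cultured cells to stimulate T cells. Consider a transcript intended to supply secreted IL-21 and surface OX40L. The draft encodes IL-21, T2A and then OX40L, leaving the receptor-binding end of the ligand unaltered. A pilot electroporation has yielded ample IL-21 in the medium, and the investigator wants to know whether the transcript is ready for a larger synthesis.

Approving this transcript on its cytokine output could mean making a large batch that supplies hardly any surface OX40L. The ligand is a type II membrane protein, and placing such a protein after a secreted one can almost eliminate its display with little effect on secretion. The cause is unknown, although the preceding signal peptide may engage the translocon in a way that upsets ligand insertion.

The most important decision is therefore to encode the ligand first. This leaves roughly twenty T2A residues on its extracellular C-terminus, but a native terminus is of little use on a protein that never reaches the surface.

1. Place full-length OX40L immediately after the Kozak sequence. Retain its signal anchor, add no signal peptide and delete its stop codon.
2. Continue in frame with T2A.
3. End with IL-21, including its signal peptide and a stop codon.
4. Electroporate this transcript, the original draft and a mixture of single-gene transcripts in parallel, at equal total RNA mass.
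5. Stain intact cells for flow cytometry and assay the medium by ELISA. About 48 hours suits plasmids, but sample earlier too, because mRNA expression fades sooner. Reject any arrangement that loses either product.
6. Test activity in a T-cell co-culture. If it is weak, look for uncleaved fusion protein by immunoblot.

A well-expressed construct may still be several times less potent in co-culture than separately delivered genes, possibly because of the remnant. That alone is no reason to discard it, since co-culture need not predict performance in the intended application.

This default rests on narrow evidence, limited to 4-1BBL and IL-12 joined by T2A in one cell line. For OX40L on mRNA it is a starting hypothesis, which steps 4 and 5 test. Rescue by a furin site is untested, and the rule should not be extended to type I proteins, IRES vectors or separate promoters.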